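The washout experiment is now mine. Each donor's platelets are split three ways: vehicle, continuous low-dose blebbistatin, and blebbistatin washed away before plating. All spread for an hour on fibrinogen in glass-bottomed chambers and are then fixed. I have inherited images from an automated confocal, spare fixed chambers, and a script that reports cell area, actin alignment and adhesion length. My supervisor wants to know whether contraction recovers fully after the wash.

I need a readout that separates full recovery from partial recovery, and the script has none. A platelet pulling at half strength can look normal and have almost unchanged adhesion lengths, so all three arms might match regardless of recovery. Residual inhibition should instead leave bundles and adhesions loosely packed. That means booking the super-resolution microscopes.

On the STED, I'll image phalloidin with pixels near 20 nm. For perpendicular profiles across bundles, I'll divide background-subtracted integrated intensity by full width at half maximum. I'll co-stain myosin IIA, segment it at one threshold and keep the median cluster intensity for each cell. Lingering inhibition should lower both numbers.

Separate chambers will go to STORM, with vinculin labelled using Alexa Fluor 647. Inside adhesions, I'll start DBSCAN at a radius of 17 nm and at least 15 points. After checking those against localisation precision and vehicle background, I'll freeze them and test that nearby settings tell the same story. I want clusters per adhesion area, cluster area, localisations per cluster and localisations divided by cluster area. Large, sparse clusters would suggest incomplete recovery, whereas recovered cells should resemble vehicle.

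Uneven staining could fake either outcome, so a donor's three arms must be labelled and imaged together, with the same settings and blinking correction. I'll pick regions blind from 20 to 50 cells per arm, average within cells and make paired comparisons of donor summaries.

The old script can supply my controls, since length, alignment and area should hardly shift. Irregular edges, lost alignment or extra actin nodules would warn me of stronger inhibition.

Evidence for these packing changes is slim, so I'll first run 3 µM blebbistatin against vehicle to learn the effect size and donor scatter. Localisations don't count molecules and packing doesn't measure force directly, so I'll also check traction on microposts before claiming recovery.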